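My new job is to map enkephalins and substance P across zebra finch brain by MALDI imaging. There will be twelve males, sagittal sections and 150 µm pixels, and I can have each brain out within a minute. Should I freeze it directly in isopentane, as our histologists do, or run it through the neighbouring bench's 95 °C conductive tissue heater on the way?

Direct freezing is kinder to anatomy, but it stores the analytes with everything capable of attacking them. Given any opportunity, such a mixture loses its original ingredients and gains their derivatives. I'm reminded of culture medium losing riboflavin after keto isoleucine is added, before it ever meets a cell. That mechanism is unknown, but the composition evidently isn't fixed at preparation.

My likely culprits are peptidases, with opportunities before freezing and during thaw-mounting. I could call a song nucleus peptide-poor when it merely digests its peptides quickly.

In rats, freezing at one minute is insufficient, whereas heating first raises many intact signals severalfold, with damage acceptable at 150 µm. For finches that's only a suspicion, so I'll pilot both routes, looking for more substance P, less of its 1–9 fragment and recognisable nuclei after heating. If that holds, I'll take the second route throughout: conductive heating at 95 °C within a minute, a complete structure-preserving cycle, then freezing and storage at −80 °C.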